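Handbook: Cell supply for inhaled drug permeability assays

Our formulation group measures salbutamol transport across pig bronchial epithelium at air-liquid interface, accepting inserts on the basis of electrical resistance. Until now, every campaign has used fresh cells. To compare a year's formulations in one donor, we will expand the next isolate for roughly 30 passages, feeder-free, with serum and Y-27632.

1. Keep flasks at 2% O₂ from isolation onward. Ambient expansion gives normal-looking cells whose late-passage layers nearly always peel away within about two weeks of airlift, whichever oxygen level they then receive.
2. Move to ambient oxygen for differentiation and leave Y-27632 in the medium. This pairing gives the most dependable barrier, whereas withdrawing the inhibitor tends to open gaps.
3. Before dosing, track resistance in spare inserts at your working passage for at least three weeks. Support for this procedure is thin, and flask appearance cannot confirm success.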